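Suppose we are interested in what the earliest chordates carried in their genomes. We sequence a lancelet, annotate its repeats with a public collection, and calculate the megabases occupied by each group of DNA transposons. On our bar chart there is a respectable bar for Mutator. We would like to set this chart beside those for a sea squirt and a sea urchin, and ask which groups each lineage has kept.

A bar like that arises in two stages. Someone once built a consensus and assigned it a superfamily. Later, our software found similar DNA and repeated that assignment at every match. A thousand hits can therefore rest on a single decision, and if it was mistaken, the whole bar is misnamed. Mutator reports from lancelet have indeed lacked transposase support.

So we go back to each consensus, translate all six frames, and compare it with trusted Mutator, hAT, P and other transposases, excluding the entries we are questioning. Then comes the part to remember. We align it to a curated set of catalytic domains and look for the two aspartates and the glutamate, each within its conserved block.

Only families that pass, or that share ends and target site duplications with one that does, contribute to our bar. We also search the genome by tBLASTn for overlooked families and judge them identically. If nothing qualifies, the chart says "none confirmed", with the raw figure underneath. We cannot call that a loss, because ancient elements decay beyond recognition.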